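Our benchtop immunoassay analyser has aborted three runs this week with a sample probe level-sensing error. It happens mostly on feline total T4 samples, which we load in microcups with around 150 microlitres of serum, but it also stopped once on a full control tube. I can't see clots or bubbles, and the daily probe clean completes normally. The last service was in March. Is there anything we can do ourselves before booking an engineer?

Yes, and I'd start with the microcups, as 150 microlitres may be marginal once dead volume is included. The stop on a full control tube suggests the sensing itself may also be borderline, which would show up first with small samples.

- Check the manual's dead volume plus the test volume, and try 250 to 300 microlitres. Confirm that the cups are the approved type, sit fully down in the right adapter and are defined as microcups in the software.
- With the power off, wipe the outside of the probe as the manual directs, since the daily clean can leave a film. Look for a bent tip, a hanging droplet or a loose sensing lead.
- Dry the racks and wipe them with an antistatic cloth, because moisture and static can both upset capacitive sensing.

Then run pooled serum about ten times each from microcups at 150 microlitres, microcups at 300 and full tubes, noting the positions. Failures only at 150 indicate volume, failures in both sets of cups suggest cup definition or probe height, and failures in one position implicate the rack.

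If a full tube fails again, book the engineer and send them the error log, as the probe, cable or sensing board probably needs attention. Rerun controls after handling the probe, and repeat any unexpectedly low T4 from this week in case of short sampling.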